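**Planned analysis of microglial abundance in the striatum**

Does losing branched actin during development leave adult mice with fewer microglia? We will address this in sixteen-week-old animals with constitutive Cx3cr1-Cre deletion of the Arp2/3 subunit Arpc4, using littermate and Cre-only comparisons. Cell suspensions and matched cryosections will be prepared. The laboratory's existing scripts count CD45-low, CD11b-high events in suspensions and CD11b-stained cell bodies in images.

Both scripts need changing, because they would agree on a misleadingly low count. In this adult mutant, microglia turn reactive without leaving the CD45-low range, and a markedly CD11b-low population sits beside the CD11b-high one. In tissue, most cells bearing the microglial marker IBA1 show no detectable CD11b.

The flow script will accept all living, single CD45-positive cells apart from those expressing CD3, CD19, Ly6C or Ly6G. It will not filter on P2RY12 or TMEM119, which are reduced as well. Using a few jointly stained mutants and controls, we will review CD45 and the uncropped CD11b axis, trying a panel without anti-CD11b first as the background reference. A low population unique to mutants will be tabulated alongside the high one, with shares and intensities per mouse. We will name it by its staining, since it could include macrophages from blood or brain borders.

The imaging script will test IBA1 against nuclear PU.1 in mutants and controls. Once IBA1 passes, we will count IBA1-positive cells and record CD11b as a property of each.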